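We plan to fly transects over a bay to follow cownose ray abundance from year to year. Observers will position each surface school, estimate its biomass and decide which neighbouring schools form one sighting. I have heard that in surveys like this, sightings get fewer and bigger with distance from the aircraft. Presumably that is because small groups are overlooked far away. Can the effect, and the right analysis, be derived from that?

A record arises in two stages: an observer sees schools, then bundles them into sightings. In any distance band, recorded biomass is therefore B = n × m, the number of sightings times their mean biomass.

Overlooking small groups lowers n, raises m and lowers B. Bundling more generously also lowers n and raises m, but conserves B. So fewer, bigger sightings cannot establish your explanation, and dividing a conserved B by a fitted detection probability p inflates it by 1/p.

In juvenile southern bluefin tuna surveys, B stays roughly level while n falls. Spotters probably divide clusters near the line and merge remote ones, although schools discovered on detours could be compensating for real misses.

Rays may behave differently, so sum schools and biomass in equal-width bands using each school's position, and bootstrap transects for intervals. If these totals drop, narrow the range or model detection. If the intervals rule out an important drop as far as distance w, begin with a strip transect, taking B summed across the strip and divided by 2wL as your relative index for line length L.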